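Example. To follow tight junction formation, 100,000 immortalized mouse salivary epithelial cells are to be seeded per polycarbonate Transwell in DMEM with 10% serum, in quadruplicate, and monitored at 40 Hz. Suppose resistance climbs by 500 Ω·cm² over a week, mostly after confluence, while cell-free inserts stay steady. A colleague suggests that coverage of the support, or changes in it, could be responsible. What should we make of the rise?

Start with how much resistance each explanation could supply. Cells lying on a filter do obstruct some pores and lengthen the path that ions take. However, as long as the spaces between them remain unsealed, current passes around them easily. A confluent layer without tight junctions, such as fibroblasts, typically adds roughly a few to a few tens of Ω·cm². The rise here is at least about ten times that.

The timing points the same way. Any effect of coverage should develop while the cells spread and level off once the filter is covered. Most of this rise comes afterwards, when junctions would be maturing.

Could the support itself be changing? The cell-free inserts experience the same medium for the same week and stay steady, so soaking, serum protein adsorption and electrode drift are not responsible. Matrix deposited by the cells is hydrated and freely permeable to small ions, so it could not plausibly supply hundreds of Ω·cm² either.

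Finally, at 40 Hz the cell membranes have a capacitive impedance of roughly several thousand Ω·cm², so the measurement is sensitive mainly to the route between cells, where tight junctions restrict ion flow.

Coverage and changes in the support are therefore too small, and wrongly timed, to explain the result. The 500 Ω·cm² rise is good evidence that the salivary cells are forming functional tight junctions and sealing into an epithelial barrier.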